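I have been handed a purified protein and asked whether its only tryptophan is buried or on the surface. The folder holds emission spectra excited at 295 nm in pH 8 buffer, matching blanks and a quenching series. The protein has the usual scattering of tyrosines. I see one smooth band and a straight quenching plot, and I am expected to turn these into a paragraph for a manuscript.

What tells me that this light comes from tryptophan? My wavelength excludes only neutral tyrosine. Some protein tyrosines ionize around pH 8, and tyrosinate absorbs at 295 nm and emits at 340-345 nm. It could make a buried residue look partly exposed and push my quenching slope either way, while leaving the plots just as tidy. The blanks contain no protein, so they cannot help.

My first request will be a variant with the tryptophan replaced, which I will run at identical concentration, pH and settings. If it is essentially dark, I can write my paragraph.

If it glows, I will follow its 295 nm absorbance across pH, with free tyrosine for comparison. A low pKa would point to tyrosinate without proving it. I would then put 7-azatryptophan at the site, excite at 310 nm and collect near 380 nm, checking that activity survives and unlabelled protein shows no band. An anisotropy correlation time around 1 ns would let me call the residue mobile, though that only suggests exposure.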